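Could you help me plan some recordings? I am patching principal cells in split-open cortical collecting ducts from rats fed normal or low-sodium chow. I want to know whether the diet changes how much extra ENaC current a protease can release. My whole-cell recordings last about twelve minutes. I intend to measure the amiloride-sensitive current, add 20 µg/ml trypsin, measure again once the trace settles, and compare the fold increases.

A quick before-and-after ratio could miss real activation while crediting trypsin with spontaneous drift. In mouse tubules, the response peaks within about 3–5 minutes and then fades, and collecting duct currents also creep upward untreated. Waiting for a settled trace worsens both errors, so use a fixed reading with matched controls.

1. Pilot the time course in rats, since these timings come from one laboratory's mouse work. If necessary, shift the reading for all groups before collecting data.
2. Put 2 µg/ml soybean trypsin inhibitor in all trypsin-free baths.
3. Wash out and reapply 4 µM amiloride every two minutes, confirming complete washout. Each cycle's ΔI is the current just before reapplication minus the blocked current.
4. Record two baseline cycles, the second at −1 minute. Add trypsin to both solutions at zero, and continue beyond five minutes.
5. Calculate R = ΔI(+3)/ΔI(−1).
6. Give separate cells from each diet a mock exchange, and subtract their mean R from each matching treated cell's R.

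Compare these corrected values between diets, and show the absolute currents and time courses alongside them.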